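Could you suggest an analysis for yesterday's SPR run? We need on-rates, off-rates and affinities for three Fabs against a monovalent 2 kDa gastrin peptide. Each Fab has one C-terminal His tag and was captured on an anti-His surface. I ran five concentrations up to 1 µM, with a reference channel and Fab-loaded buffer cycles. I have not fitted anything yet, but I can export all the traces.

Subtract both controls, then look for downturns during injection or negative tails that deepen with concentration. If neither appears, fit globally to a 1:1 model.

If either appears and the reference shows no binding, gastrin may be triggering Fab release. Buffer cycles cannot correct that, and a 1% loss wipes out about a quarter of your maximum signal, biasing a global fit. Treat affected Fabs this way.

1. Trim association before it turns down and fit R = Req × (1 − exp(−kobs × t)).
2. Take ka from the slope of kobs against molar concentration.
3. Fit dissociation separately, from the injection's end, to R = A × exp(−kd × t) + offset. Allow a negative offset, or kd will probably come out too high.
4. Calculate KD = kd/ka. For unresolvably fast rates, report only KD, fitting pre-downturn plateaus to Req = Rmax × C/(KD + C).

Neither the explanation nor the remedy is firmly established. Look for linear kobs, an intercept near kd, and concentration-independent kd. If changing windows or dropping 1 µM shifts the estimates, switch to biotin capture. Report exclusions, format and capture method.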